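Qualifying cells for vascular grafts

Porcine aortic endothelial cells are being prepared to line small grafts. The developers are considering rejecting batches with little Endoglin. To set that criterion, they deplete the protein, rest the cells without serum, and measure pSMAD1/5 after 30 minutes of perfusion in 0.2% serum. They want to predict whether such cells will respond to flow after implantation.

The qualifying assay should resemble an implanted graft, which receives abundant BMP9/10 and uninterrupted flow. Dilute serum exaggerates the value of a co-receptor that gathers these ligands. In human umbilical vein cells, Endoglin loss weakens the brief response in 0.2% serum, makes no detectable difference in 20%, and elevates pSMAD1/5 after a day in 20%. The proposed assay could thus label a batch unresponsive when its sustained signal would be excessive.

Omit the serum-free rest and maintain all principal groups, static ones included, in 20% serum. Multiplying the serum's BMP9 concentration by 0.2 should give a value comfortably above 50 pg/mL, the approximate half-maximal point for ALK1. Test each lot by seeing whether added BMP9 increases phosphorylation further.

Perfuse depleted and control cells at low and high shear, stepping up gradually for long runs. Collect both 30-minute and 24-hour samples, and compare the groups at matching shear and time. Call Endoglin necessary only if signaling remains impaired in this medium. The human culture evidence is limited, so let the porcine measurements decide the criterion.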